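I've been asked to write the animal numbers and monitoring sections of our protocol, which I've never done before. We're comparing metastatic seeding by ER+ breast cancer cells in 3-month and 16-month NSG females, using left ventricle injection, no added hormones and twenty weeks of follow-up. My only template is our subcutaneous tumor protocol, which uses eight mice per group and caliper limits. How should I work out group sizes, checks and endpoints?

Base your numbers on one primary outcome, such as the proportion with growing metastases by week twenty. Detecting 20% in young mice versus 70% in old with 80% power at a two-sided 5% level takes roughly 18 evaluable mice per group. Allowing 15% for failed injections and another 35% for age-related losses, I'd request about 22 young and 33 old mice, plus five per age for a pilot to check these assumptions. Have your statistician confirm this using the facility's survival records.

Some ER+ lines that need estradiol in young mice grow widely without it in aged ones. Until you've piloted yours, list substantial body and brain metastases as expected adverse effects in most old mice.

Calipers won't help here. Assuming luciferase-labeled cells, image immediately to confirm whole-body distribution, then weekly, measuring head and body separately. Watch mice until they recover from injection, recheck that day, and observe daily. Record weight, body condition and gait twice weekly, moving to daily at 10% weight loss or any clinical sign.

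Specify euthanasia for 20% weight loss, body condition of 2 out of 5 or less, paralysis, inability to bear weight, neurological signs, labored breathing, marked abdominal distension or inability to reach food. Agree on these and pain relief with your vet.

Your old mice will finish at nearly 21 months, which is very old for NSGs, so include necropsy and histology for every animal to distinguish metastasis from spontaneous disease. State beforehand how early deaths will be analyzed, and add a week-twelve comparison in case losses are heavy.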